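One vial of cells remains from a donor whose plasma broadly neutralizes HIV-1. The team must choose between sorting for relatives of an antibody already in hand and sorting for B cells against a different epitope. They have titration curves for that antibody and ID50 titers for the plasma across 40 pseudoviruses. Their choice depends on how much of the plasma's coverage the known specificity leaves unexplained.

The usual calculation subtracts viruses with an antibody IC50 from those neutralized by plasma. Its flaw is that partly neutralized viruses land in the remainder, suggesting a second specificity that may not exist.

To see why, let T be the percentage of virions the antibody can block. At concentration c, it blocks a fraction 1/[1 + (m/c)^h] of those, with midpoint m and slope h. Observed inhibition is therefore y = T/[1 + (m/c)^h]. Rearranging gives c = m × [y/(T − y)]^(1/h), which requires T > y. A plateau of 40 thus permits an absolute IC20 but never an IC50.

Accordingly, fit T freely. If several plateaus are near or under 50, set y = 20 across the panel, accepting reproducible, dose-dependent crossings within the tested range. Irrelevant antibody must give none, and weak antibodies must not become broad. If noise produces crossings, raise the threshold.

Recalculate the remainder and correlate IC20 ranks with ID50, tying resistant viruses as least potent. A small remainder and a strong negative correlation favor seeking more potent relatives, though finding them is not guaranteed. Support for this rule is sparse, so test antibody and plasma on existing epitope mutants before thawing.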